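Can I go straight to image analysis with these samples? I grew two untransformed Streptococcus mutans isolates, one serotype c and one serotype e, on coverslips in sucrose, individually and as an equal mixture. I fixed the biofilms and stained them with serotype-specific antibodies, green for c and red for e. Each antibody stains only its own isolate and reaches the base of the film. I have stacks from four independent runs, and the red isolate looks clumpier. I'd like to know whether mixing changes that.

Yes, go ahead. Red clumps would deserve suspicion if the cells had grown with an untested mCherry construct, which can aggregate some isolates and leave others alone. You would then make both reporter versions of each isolate and image them singly before mixing. Your colors were added to fixed biofilms, so they cannot have influenced growth, and no color swap is needed.

Measure aggregate size, coverage and height in each channel using consistent thresholds. Then compare each isolate in the mixture with its individual culture, treating each run as one replicate.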